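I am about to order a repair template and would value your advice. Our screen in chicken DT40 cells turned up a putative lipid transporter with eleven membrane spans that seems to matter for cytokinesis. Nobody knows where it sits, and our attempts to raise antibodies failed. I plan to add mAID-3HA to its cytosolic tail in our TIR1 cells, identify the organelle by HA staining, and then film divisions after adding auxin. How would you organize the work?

Order two templates, one with mAID-3HA and one with 3HA alone, otherwise identical, and edit the same parental cells in parallel. Let the 3HA line name the organelle. Even a tail that accepts an epitope may not tolerate a degron, which can leave most of the protein upstream of its destination. Healthy growth and clean degradation would not reveal that. This is known from just one parasite transporter, so compare your lines directly.

Stain both without auxin, in interphase and throughout division, against endoplasmic reticulum, Golgi and candidate organelle markers. Calculate each compartment's fraction of background-subtracted HA per cell, judging differences against variation among clones. Use long exposures to find faint pools, and blot the lines together to check processing.

If the patterns diverge, favor 3HA pending another tag position or mass spectrometry of fractionated untagged cells.

You can still film the degron line if it divides normally untreated, degrades efficiently and is rescued by degron-free transporter. Otherwise, move the degron. Include untreated and auxin-treated parental controls plus untreated degron cells, and confirm defects by independent knockdown.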